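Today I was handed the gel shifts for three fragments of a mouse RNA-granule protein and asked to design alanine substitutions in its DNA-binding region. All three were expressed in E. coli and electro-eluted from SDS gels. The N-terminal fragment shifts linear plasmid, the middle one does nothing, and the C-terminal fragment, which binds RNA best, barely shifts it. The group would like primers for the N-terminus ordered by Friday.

My primers will only be as good as this domain map. The best RNA binder may have kept the most bacterial RNA, even through SDS and electro-elution, and that could hide its DNA binding. I might be about to mutate the wrong end.

I'll halve each stock and give one half RNases A and T1 (initially 0.5 and 20 units per 500 ng, 37°C, 30 minutes) and the other buffer. A negative counts only if the digested fragment stays dissolved, shows no RNA on agarose, and reads about 0.5–0.7 for A260/280 after cleanup. Failing that, I'll attempt anion exchange or 4–8 M urea column washes and refolding, though neither is proven to restore DNA binding.

Then I'll repeat all three titrations in pairs. I need plasmid with just RNase at each carryover level, as RNase A can shift DNA. I also need both halves without plasmid, since that N-terminal band could be host DNA.

I can't predict whether the map will change, so I'll choose residues after seeing those gels.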